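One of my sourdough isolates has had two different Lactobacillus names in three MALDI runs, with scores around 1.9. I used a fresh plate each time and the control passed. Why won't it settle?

Most likely it sits between two close relatives, or its species is poorly covered in your library, which is common with sourdough isolates. Around 1.9, small spectral differences can swap the top hits, and a passing control doesn't test library coverage.

Restreak a single colony twice to exclude a mixture, then run a full ethanol and formic acid extraction on young growth in triplicate. One name consistently above 2.0, about 0.2 clear of the next species, suggests preparation or purity was the problem.

If good spectra still split, sequence pheS or report the species group, since 16S often can't separate pairs like plantarum and pentosus. Check too that the names aren't synonyms, as Lactobacillus was divided into many genera in 2020.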